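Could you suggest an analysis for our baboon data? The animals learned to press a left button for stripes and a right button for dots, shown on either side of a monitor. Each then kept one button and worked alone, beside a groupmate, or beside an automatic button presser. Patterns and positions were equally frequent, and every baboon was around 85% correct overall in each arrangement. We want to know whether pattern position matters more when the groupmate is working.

The standard analysis suits your data. Solo controls fail when animals trained on two choices press on every trial, which fixes accuracy at 50% and erases any compatibility difference. Your baboons could only reach 85% by withholding selectively, so they need no retraining. Labs vary on this, so show each animal's go and no-go press rates for readers to check.

Fit a binomial mixed model of correctness with compatibility, arrangement and their interaction, allowing intercepts and compatibility slopes to vary by baboon. Then contrast the groupmate effect with the solo and automatic-presser effects.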